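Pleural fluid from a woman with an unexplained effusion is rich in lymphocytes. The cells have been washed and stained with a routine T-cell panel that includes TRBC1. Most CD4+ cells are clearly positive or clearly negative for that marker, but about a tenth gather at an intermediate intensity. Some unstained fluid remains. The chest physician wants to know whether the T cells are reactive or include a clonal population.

An αβ T cell commits to one of two β-chain constant regions, so reactive populations mix TRBC1 and TRBC2 while clones share one. A single antibody reveals that mixture only if every cell reads clearly as positive or negative. Intermediate cells do not: they may belong to a clone of either type, or be ordinary cells showing a common staining artefact. It follows that this result is indeterminate.

To remove the ambiguity, label both isoforms in one aliquot. Because selecting on the readout would bias it, gate on markers such as CD4, CD7 and CD26, with γδ cells excluded. Count at least 200 events, of which N1 are TRBC1-positive and N2 are TRBC2-positive.

If f is the TRBC2 fraction, then N2/N1 = f/(1 − f). Requiring more than 85% of either isoform gives restriction above 5.7 or below 0.18. Persistently weak surface signal calls for cytoplasmic staining.

These boundaries may not transfer exactly to your fluids, so check them on known reactive effusions and confirm that her background T cells resolve into two groups.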